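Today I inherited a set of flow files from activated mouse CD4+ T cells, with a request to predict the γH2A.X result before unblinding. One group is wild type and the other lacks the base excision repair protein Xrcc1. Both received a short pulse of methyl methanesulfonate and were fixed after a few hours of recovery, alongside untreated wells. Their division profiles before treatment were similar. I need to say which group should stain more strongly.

Does this defect prevent cutting or prevent sealing? With Apex1 loss, proliferating T cells can stain below their bright controls because abasic sites stay uncut and cycling drops, though reports conflict and that needs checking locally. Xrcc1 acts after the cut. These cells still incise damaged DNA, then struggle to close the breaks, which replication forks can run into.

I will make the ordinary prediction of higher γH2A.X in the knockout. To check it, I will subtract each genotype's untreated median and compare live cells at matched DNA content.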